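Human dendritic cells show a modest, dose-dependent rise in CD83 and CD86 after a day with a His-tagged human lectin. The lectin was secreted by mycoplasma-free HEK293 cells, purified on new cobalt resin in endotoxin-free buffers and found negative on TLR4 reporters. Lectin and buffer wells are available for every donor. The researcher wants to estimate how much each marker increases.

Each reading equals the donor's baseline, plus the protein's effect, plus any effect of host material. With E. coli hosts, including lipid IVA strains, that last term can be substantial despite a negative TLR4 test, which justifies polymyxin B resin and a check on CD14-rich monocytic reporters. This lectin came from HEK293 cells, so no bacterial host contributed anything and that cleanup is unnecessary. Subtracting the baseline therefore estimates the effect. For each marker and dose, calculate lectin minus buffer within each donor, then report the mean difference with its confidence interval.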